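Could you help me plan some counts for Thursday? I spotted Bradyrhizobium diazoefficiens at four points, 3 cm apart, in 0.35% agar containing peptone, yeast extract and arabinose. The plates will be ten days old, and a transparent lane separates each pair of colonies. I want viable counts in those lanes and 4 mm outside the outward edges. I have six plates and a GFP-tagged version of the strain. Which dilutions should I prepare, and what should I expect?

Prepare for about 10⁷ CFU/ml at 4 mm and about 10⁸ in the lanes, however empty they look. If you assumed that the edge marks broth-like turbidity, 10⁷–10⁸ cells/ml, and that numbers fall exponentially outside it, you would predict about 10⁵ at 4 mm. That can be 100-fold too low and leave you with uncountable drops. A thin agar layer can hide many cells, and some swimmers appear to move ahead without growing to full density. How much each effect contributes is unknown.

1. Run a pilot transect outward from one colony, extending it until counts reach the detection limit. A single distance cannot tell you how far the cells extend.
2. Collect from the farthest position inward with fresh tips, including several measured distances, the lane, the edge and the centre. Take your blank from a separate uninoculated plate.
3. Put 100 µl of agar into 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex again.
4. Plate three 20 µl drops per dilution. Cover total dilutions of 10⁻² to 10⁻⁶ for clear samples, and continue to 10⁻⁸ for turbid ones. Narrow this range for later batches using the pilot.
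5. Count after about five days. Divide colonies per drop by the product of 0.02 ml and the total dilution, including the first tenfold step. Twenty colonies at 10⁻⁴ would mean 10⁷ CFU/ml.

If the counts look like carryover, search the clear agar for your GFP-tagged cells under the microscope before discarding anything. Before calling the lanes a killing zone, use live/dead staining and test for outgrowth in fresh medium, since the cells may be alive but suppressed.

My figures are order-of-magnitude guides from one strain under conditions like yours. Measure again if you change the species, agar strength or colony age.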